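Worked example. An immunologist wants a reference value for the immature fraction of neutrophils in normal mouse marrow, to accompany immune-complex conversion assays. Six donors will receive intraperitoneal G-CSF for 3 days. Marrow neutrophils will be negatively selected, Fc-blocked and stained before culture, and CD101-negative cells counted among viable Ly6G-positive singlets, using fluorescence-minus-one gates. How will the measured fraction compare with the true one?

The measured immature fraction will be higher than the true value for normal marrow, probably by a wide margin.

The reason is the donor treatment. G-CSF weakens the CXCL12–CXCR4 signalling that retains neutrophils in marrow, so much of the mature, CD101-positive reserve leaves for the blood. It also stimulates precursor proliferation, refilling the marrow with young, CD101-negative cells. Both effects raise the immature share of Ly6G-positive cells.

Would three days be enough to matter? Mobilisation begins within hours, and mouse neutrophil development after the last division takes roughly two to three days, so the treatment lasts long enough to reshape the whole compartment. Immature cells are normally a minority of Ly6G-positive marrow cells and could well become the majority, although the size of the shift depends on dose and harvest time.

Fc blocking, viability gating, fluorescence-minus-one controls and staining before culture all help to measure the sample accurately, but that sample comes from stimulated marrow. All six donors share the bias, so averaging will not remove it.

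For a normal reference, the immunologist should use untreated mice matched for strain, age and sex, ideally staining whole marrow so that selection cannot alter the proportions. If the conversion assays use G-CSF-treated donors, the planned measurement remains useful as a description of their starting cells and should be labelled as the G-CSF-treated value.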